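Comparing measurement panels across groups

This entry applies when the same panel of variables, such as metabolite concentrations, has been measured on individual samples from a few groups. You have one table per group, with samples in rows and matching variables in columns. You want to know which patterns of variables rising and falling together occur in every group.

1. Do not require separate PCAs to reach a Tucker congruence of .95. Each absorbs its own noise, so exactly shared components often miss that cutoff, even after rotation to maximal congruence.
2. Standardize within groups to remove differences in level and scale. Choose Q components from prior knowledge, because scree plots often suggest too few.
3. Impose sharing by fitting all groups jointly as Xᵢ ≈ Fᵢ[C, Bᵢ]ᵀ, with s common loading columns in C and Q−s specific ones in Bᵢ. Start C from pooled PCA and Bᵢ from each group's residuals.
4. Compute the SVD Xᵢ[C, Bᵢ] = UDVᵀ and set scores Fᵢ = √nᵢ·UVᵀ for nᵢ samples. Update C by regressing stacked data on common scores, and Bᵢ by regressing Xᵢ on its specific scores. Repeat until convergence.
5. Plot explained variance for s = 0 to Q and keep the last s before it falls sharply, because real sharing costs little fit.
6. Compare other starts and neighboring solutions before reporting C, since performance with few groups is untested.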